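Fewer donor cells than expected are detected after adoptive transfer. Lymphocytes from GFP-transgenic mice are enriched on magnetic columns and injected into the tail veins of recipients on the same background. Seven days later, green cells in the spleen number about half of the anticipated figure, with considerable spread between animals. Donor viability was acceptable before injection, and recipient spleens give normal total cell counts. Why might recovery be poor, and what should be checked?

My first suspicion is variable tail vein delivery, which would explain both the low average and the spread. Check the anticipated figure too, since only around 5 to 15% of transferred resting lymphocytes are usually recovered from spleen.

1. Part of the dose may not reach the circulation. Warm the mice, inject 100 to 200 µl, and record any resistance or bleb. Count cells after the final wash and filtration, and remix before loading each syringe because they settle quickly.
2. Donor cells may be present but not green. Many GFP lines label only some lymphocytes, and the proportion can differ between donors. Measure the GFP-positive fraction of the inoculum, analyse unfixed cells, and track donors independently with CD45.1/CD45.2 or a far-red cell dye.
3. Recipients may be rejecting the cells. GFP is immunogenic, particularly in BALB/c mice, and incomplete backcrossing or male cells given to females adds further antigens. Match sexes, check the line's history and use GFP-tolerant recipients if necessary.
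4. The inoculum may be less pure or healthy than assumed. Correct the dose for post-column purity, prefer negative selection because antibody-coated cells can be cleared, and inject promptly from cold buffer.
5. Cells may have homed elsewhere. Examine lymph nodes and blood alongside spleen, using counting beads for absolute numbers.

One experiment separates most of these. Co-inject GFP and congenically marked wild-type cells at 1:1, dye-label both, and save some mixture to measure the input ratio. Analyse three or four recipients on day one and again on day seven.

If both populations are low and variable on day one, look to delivery or handling. Dye-positive cells from the GFP donor that lack green fluorescence indicate a reporter problem, while selective disappearance of that donor's cells by day seven suggests rejection, in which case congenic donors without GFP are the simplest fallback. If both persist equally after clean injections, revise the expected recovery and increase the dose as needed.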